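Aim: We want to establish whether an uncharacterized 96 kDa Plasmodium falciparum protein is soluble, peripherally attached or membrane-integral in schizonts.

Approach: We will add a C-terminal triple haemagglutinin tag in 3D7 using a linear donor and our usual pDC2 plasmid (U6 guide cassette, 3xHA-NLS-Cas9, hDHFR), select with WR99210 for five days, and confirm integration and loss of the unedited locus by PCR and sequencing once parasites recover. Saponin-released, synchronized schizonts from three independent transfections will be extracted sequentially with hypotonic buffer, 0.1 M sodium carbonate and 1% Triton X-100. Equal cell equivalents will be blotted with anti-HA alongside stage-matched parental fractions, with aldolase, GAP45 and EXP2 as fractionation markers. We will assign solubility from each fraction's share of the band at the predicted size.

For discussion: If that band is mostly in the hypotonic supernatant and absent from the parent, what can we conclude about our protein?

Absence from the parent tells us that the band depends on transfection, but we are introducing two HA-tagged proteins, since our Cas9 carries the same epitope. Intact Cas9 should run at around 165 kDa, well clear of our roughly 100 kDa fusion. A fragment retaining the tag could overlap it, however, and could well be soluble.

Five days of WR99210 followed by drug-free growth should leave many parasites without the plasmid, which makes this less likely. Still, we haven't cloned them, and a culture that is fully edited can contain a minority that keeps expressing Cas9. If our protein is scarce, that minority could supply much of the HA signal. Sequencing the locus would not reveal this, and all three transfections could share the problem.

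We also discard material before the first extraction. Saponin opens the red cell and parasitophorous vacuole membranes, so any soluble protein in those compartments leaves in the wash. That loss would tend to make us underestimate solubility, so it cannot readily explain a mostly soluble result. It does limit our percentages to what stays with the parasite. Similarly, scoring the predicted size follows only the roughly full-length, tagged form. Schizont proteins are often processed, and a mature form that had lost its C terminus could sit in a membrane unseen.

The extraction itself is less worrying. Incomplete lysis would push soluble protein into later fractions, which aldolase would reveal, while membrane carried into the hypotonic supernatant should bring GAP45 and EXP2 with it.

We would therefore read the result as probable evidence that the full-length, parasite-associated form of our tagged protein is mostly soluble, or attached loosely enough to come off in hypotonic buffer. Before stating that as a finding, we should repeat the blot on an edited clone that is negative for the Cas9 plasmid by PCR. We expect the band to remain, and if it does, we can be confident that it is ours.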